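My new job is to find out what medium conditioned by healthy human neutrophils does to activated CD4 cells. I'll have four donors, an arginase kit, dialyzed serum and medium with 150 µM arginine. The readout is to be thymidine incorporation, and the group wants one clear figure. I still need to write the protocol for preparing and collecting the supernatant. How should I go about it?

The request treats conditioned medium as one fixed reagent, but it is a record of everything the cells have done so far. Released products can be there almost at once, while removal of a nutrient accumulates slowly. If the two pull against each other, picking a harvest time amounts to picking the answer. With a convenient overnight collection I'd call neutrophils stimulatory, and after a weekend I'd call them suppressive. The kit wouldn't warn me, since it measures capacity and could read high in both.

For these cells the order is known. A small stimulatory factor emerges within minutes, supernatants up to 24 hours can increase proliferation, and arginase prevails from about 48 to 72 hours. Those timings come from one laboratory, so I should locate our own crossover.

I'll collect at 30 minutes and 24, 48 and 72 hours, using 0.25, 1.25 and 5 million cells/ml, because sparse cultures may never suppress. Each gets a twin with 1 mM nor-NOHA from the start, and I'll include inhibitor-only and arginine-free controls. I'll measure arginine at harvest, activate T cells for 48 hours and pulse for 16. The figure will plot counts, divided by each donor's activated medium control, against conditioning time.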